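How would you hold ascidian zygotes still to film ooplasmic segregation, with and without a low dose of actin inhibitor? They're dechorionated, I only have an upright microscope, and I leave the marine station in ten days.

I'd mount them in filtered seawater between a slide and coverslip, with spacers just thicker than the egg. Avoid holding them by squeezing, because an actin inhibitor softens the cortex and treated eggs would flatten more than controls. For Ciona or Phallusia, at roughly 120 to 150 µm, two layers of double-sided tape usually clear them.

Dechorionated eggs stick to bare glass and lyse, so coat slides, coverslips and pipettes with 0.1% gelatin and 0.1% formaldehyde, then dry and rinse well. Seal with Vaseline to stop evaporation currents, and settled eggs should stay put. The first contraction comes within minutes of fertilization, so have everything ready, mount immediately and film every 5 to 10 seconds at about 18°C. To affect that phase, preincubate with the drug for about ten minutes, matching the DMSO in controls.

If they roll, settle them into egg-sized wells or grooves in 1% seawater agarose, equilibrated with the drug. That is also the better choice if you have a dipping objective or want to add sperm while filming. Keep poly-lysine as a last resort, since adhesion can distort cortical movements.

Spend the first day confirming that mounted controls cleave like siblings in a dish, and the second finding your dose. Then film both conditions from each batch, leaving two days spare for poor spawning.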